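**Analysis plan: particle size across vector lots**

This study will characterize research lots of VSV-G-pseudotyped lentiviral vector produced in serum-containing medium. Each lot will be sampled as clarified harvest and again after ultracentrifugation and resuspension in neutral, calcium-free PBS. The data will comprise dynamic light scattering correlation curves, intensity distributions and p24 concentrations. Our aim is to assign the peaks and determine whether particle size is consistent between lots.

We will not assume that the main peak represents single virions, because scarce serum per virion permits self-aggregation near 400-500 nm. We will titrate serum up to 10% at several vector dilutions, counting carryover and keeping pH below 7.4. At fixed instrument settings, we will calculate R as aggregate-peak intensity divided by free-virus-peak intensity. Falling R will suggest dispersal, but serum also scatters, so confirmation will require that signal survives 0.2 µm filtration. Lots will be compared at matched serum-to-virus ratio, pH, calcium and standing time.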